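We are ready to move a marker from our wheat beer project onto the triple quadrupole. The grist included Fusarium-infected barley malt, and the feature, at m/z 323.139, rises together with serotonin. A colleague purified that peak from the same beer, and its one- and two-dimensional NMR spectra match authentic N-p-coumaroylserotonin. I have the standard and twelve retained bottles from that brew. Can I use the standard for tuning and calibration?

Yes, you can. The concern in infected-malt beer is a name resting only on formula, serotonin levels and broad spectral similarity. Those can conceal an isomer that yields cinnamoyl at 131.050 rather than coumaroyl at 147.044 and carries the extra oxygen on the amine side. NMR of your isolated peak has already established where the oxygen sits.

Optimize 323.1 → 147.04 and a qualifier with the standard, set the retention window, and calibrate by standard addition to allow for matrix effects. Then measure the twelve bottles and report coumaroylserotonin by name.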